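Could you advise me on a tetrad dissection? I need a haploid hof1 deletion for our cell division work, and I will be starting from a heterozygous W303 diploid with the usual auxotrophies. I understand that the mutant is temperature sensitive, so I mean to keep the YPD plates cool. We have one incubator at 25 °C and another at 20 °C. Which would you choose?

Each colony on a dissection plate comes from one spore that has managed to grow on that particular medium, and here the medium is what to change. W303 hof1Δ spores can all die on YPD at 25 °C, and further cooling saves only some. For unknown reasons, most grow on synthetic medium at 25 °C. Pour synthetic plates with 2% glucose and your strain's supplements, and dissect directly onto them. Expect mutants to be smaller than their wild-type sisters. Choose the 25 °C incubator, and keep the segregants on synthetic medium afterward, since they grow extremely slowly on YPD.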